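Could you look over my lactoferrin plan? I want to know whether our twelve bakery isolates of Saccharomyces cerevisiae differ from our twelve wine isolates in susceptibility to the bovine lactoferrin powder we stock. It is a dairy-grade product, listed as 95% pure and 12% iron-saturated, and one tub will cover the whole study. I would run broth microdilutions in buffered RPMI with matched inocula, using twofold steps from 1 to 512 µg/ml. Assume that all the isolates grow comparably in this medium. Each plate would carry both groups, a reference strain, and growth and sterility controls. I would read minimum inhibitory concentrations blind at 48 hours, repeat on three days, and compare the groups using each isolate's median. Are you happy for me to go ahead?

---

Let's start with the powder, since 5% of it is something else, and dairy preparations can carry other antimicrobial proteins or lactoferrin fragments. Those might contribute to inhibition, which would matter if you were attributing a mechanism to intact lactoferrin. But you are asking about susceptibility to the product you stock, and every isolate gets the same tub, so that objection falls away.

What about iron cancelling the activity? At 12% saturation, most binding sites are free, and I know RPMI is formulated without added iron, so it is a sensible medium for seeing inhibition. Its salts might dampen direct membrane effects, but they do so under the same defined conditions for both groups. Buffering also limits the chance that isolates acidify their wells differently and loosen iron binding.

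Then I wonder whether one group could look susceptible merely because it grows poorly, as Saccharomyces sometimes does in RPMI. You have stipulated comparable growth, though, and matched inocula and growth controls cover the practical side. Having both groups on every plate stops plate or day effects from masquerading as a group difference, while blind reading keeps ambiguous endpoints from being nudged towards an expectation.

Could the scale miss the answer? Twofold steps may hide a small shift, and some isolates might grow at 512 µg/ml. Still, ten concentrations make a broad window, and any off-scale result would be obvious and could be ranked as a tie at the top. I see no reason to add a pilot for something the first run will reveal anyway.

The last candidate is relatedness, because bakery strains can be close relatives, as can wine strains. That would limit a claim that either environment selects for resistance. Your question concerns these two collections, however, and one median per isolate is the right unit for comparing them without inflating the sample with repeat days.

I can't predict whether the groups will differ, but I'm quite confident this is a fair test. I'm happy for you to go ahead unchanged.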